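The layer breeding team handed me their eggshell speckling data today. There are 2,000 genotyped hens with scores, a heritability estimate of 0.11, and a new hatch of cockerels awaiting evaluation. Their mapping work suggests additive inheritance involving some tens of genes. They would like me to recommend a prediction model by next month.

My first thought was that 2,000 noisy scores could never support machine learning. That asks the wrong question, because the number of genes largely decides the winner. Around 50, a tuned random forest can outperform GBLUP, and it is especially well placed with records this few and this weakly heritable. It probably does so by picking out markers near the biggest genes, which GBLUP shrinks under the same prior as everything else.

What if the team has undercounted? Then the forest deteriorates, GBLUP holds steady, and by 100 genes I may have no advantage left. I should first check how much variance their leading regions account for.

Next I will generate traits with 50, 100 and 5,000 QTL from the hens' genotypes. One replicate goes to tuning and 20 go to both models, with cockerels as the test set. I will subtract GBLUP's correlation with true merit from the forest's within each replicate and calculate the mean and standard error. Support for that cutoff is narrow, so these runs must justify my recommendation.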